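Can a clean measurement leave something out? Calcium entering red blood cells can be counted from the magnetic resonance peaks of a calcium binder. At room temperature you see two, free and bound. But a third form, carrying calcium and probably attached to protein, spreads into the baseline, so uptake reads low.

Likewise, on a protein blot, antibodies can stain a free HIV envelope subunit strongly while missing what is probably the uncut precursor containing it. Nobody knows why, but cutting then looks more complete than it is. These cases share a pattern: seeing one form clearly persuades us that we have seen them all.

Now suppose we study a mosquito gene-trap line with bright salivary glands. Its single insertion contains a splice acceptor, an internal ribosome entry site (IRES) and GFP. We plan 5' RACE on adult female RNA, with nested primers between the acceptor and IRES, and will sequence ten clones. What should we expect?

These primers also see just one form, and whatever lacks their binding sites will go uncounted. RNA spliced as designed corresponds to the visible peaks or free subunit. RNA spliced farther downstream is the hidden form. If that dominates, expect either an empty lane or ten reassuring clones from a minority transcript.

Brightness doesn't exclude this. In at least one mosquito construct, host exons join a cryptic acceptor about 15 bases before the reporter, removing linker and IRES while fluorescence persists. So move all three antisense primers into the first 300 coding bases of GFP, where they should catch both forms. Sequence short products too, and let the point where cassette sequence gives way to host sequence tell you the junction.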